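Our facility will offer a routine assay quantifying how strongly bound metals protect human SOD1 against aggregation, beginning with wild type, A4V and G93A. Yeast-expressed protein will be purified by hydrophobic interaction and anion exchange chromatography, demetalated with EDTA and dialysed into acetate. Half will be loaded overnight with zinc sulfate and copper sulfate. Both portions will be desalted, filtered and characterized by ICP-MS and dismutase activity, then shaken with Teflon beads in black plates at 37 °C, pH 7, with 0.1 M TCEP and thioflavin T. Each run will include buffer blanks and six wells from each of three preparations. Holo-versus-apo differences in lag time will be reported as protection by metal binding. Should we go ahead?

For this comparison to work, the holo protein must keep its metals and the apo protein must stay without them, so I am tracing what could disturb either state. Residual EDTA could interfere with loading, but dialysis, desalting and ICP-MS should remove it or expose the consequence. Desalting also removes free copper, but can it undo what that copper did overnight? In air, copper catalyses thiol oxidation, and wild type, A4V and G93A all carry free cysteines. Any converted to sulfinic or sulfonic acid would stay that way even in TCEP, while metal content and dismutase activity could look perfect.

The holo arm would then differ from the apo arm covalently as well as in its metals. If that change slows aggregation, the facility would routinely overstate protection by metal binding. This is a risk rather than a certainty, but nothing planned would detect it.

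Before launching, I would count free thiols by maleimide-PEG labelling in 1% SDS, comparing apo and reloaded protein with some that was never stripped. If reloading costs thiols, base the assay on that never-stripped protein versus apo, and report its actual metal content.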